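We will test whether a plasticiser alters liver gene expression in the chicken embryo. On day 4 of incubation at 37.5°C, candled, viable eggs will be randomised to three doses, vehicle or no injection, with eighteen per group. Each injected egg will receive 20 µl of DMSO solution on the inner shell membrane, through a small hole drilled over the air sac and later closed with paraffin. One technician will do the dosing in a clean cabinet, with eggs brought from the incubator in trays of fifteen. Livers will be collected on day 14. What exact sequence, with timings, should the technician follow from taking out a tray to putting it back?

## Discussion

Cooling is a small concern, since day 4 embryos tolerate fifteen or twenty minutes at room temperature. The cabinet and a disinfected shell limit infection, and mixing groups within trays spreads handling effects evenly.

The more important issue is where the drop sits. With the blunt end up, the yolk floats and turns so that the embryo and its vessels lie just beneath the air sac. DMSO crosses membranes readily, draws out water and releases heat as it mixes. Although 20 µl is little for a whole egg, it is a concentrated exposure for a tiny embryo directly below. Dosing all fifteen before sealing them would prolong that contact, especially for the first eggs. Local injury is a credible risk of uncertain size, and vehicle controls would reveal losses without preventing them. Laying each egg on its side should let the embryo float away from the treated membrane, so this should follow dosing immediately.

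The following timings are practical targets. Have the solutions at room temperature and the paraffin just molten before removing a tray. During the first two minutes, candle the eggs, mark the air sacs and wipe the blunt ends with 70% ethanol. Between minutes two and five, drill the holes without piercing the inner membrane.

From minute five to about minute thirteen, finish one egg at a time in randomised order, allowing thirty seconds each. Hold it blunt end up, deliver 20 µl onto the membrane over about three seconds, withdraw, and turn it horizontal at once, within five seconds. Seal the hole with a small dab of paraffin while the egg is on its side, and leave it lying that way. Give uninjected eggs the same turn and time outside.

Return the tray to 37.5°C by minute fifteen, with the eggs still horizontal, and resume normal turning in that orientation.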